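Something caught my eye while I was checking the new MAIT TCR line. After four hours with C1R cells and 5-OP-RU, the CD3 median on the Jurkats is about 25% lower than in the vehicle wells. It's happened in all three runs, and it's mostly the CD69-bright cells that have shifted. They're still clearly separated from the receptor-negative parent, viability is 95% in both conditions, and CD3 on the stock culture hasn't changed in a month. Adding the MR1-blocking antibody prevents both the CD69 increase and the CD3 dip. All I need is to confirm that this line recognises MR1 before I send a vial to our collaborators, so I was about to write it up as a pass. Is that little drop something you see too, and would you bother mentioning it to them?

That dip is expected, and I'd write the line up as a pass. Engaged TCRs are internalised along with CD3, so a 25% drop at four hours, mainly in the CD69-bright cells, is ordinary activation-induced downregulation. Its prevention by the MR1-blocking antibody adds to your evidence for MR1-dependent recognition, and you don't need another experiment before shipping.

I'd give it one line in the accompanying note: "5-OP-RU on C1R cells induces CD69 and a roughly 25% fall in surface CD3 at four hours, both prevented by anti-MR1 (three runs)." Include your ligand concentration and cell ratio so they can reproduce it, and suggest a generous CD3 gate so they don't lose the best responders.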